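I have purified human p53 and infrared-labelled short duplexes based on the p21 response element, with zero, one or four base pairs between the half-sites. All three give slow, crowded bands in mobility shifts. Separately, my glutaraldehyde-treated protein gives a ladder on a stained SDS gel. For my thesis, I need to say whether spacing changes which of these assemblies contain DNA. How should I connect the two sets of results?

The usual approach is to size the protein on SDS gels, detect DNA on native gels, and match the patterns. That match is unreliable, because native mobility also reflects shape and charge, and p53 forms ladders without DNA.

You can read both properties in one lane. Despite glutaraldehyde's weak reaction with duplexes, mildly fixed p53 keeps short DNA with it during cold SDS electrophoresis.

Combine up to 2.5 µg protein and 250 ng probe in 50 µl for 15 minutes at 25°C. Fix for 20 minutes in 0.025% fresh glutaraldehyde. Load unheated in SDS buffer on a 4–12% MOPS gel, and run at 150 V and 4°C for about 3.5 hours. Scan for DNA before staining the protein.

Look for dye near 260 kDa, the single tetramer, and at steps of 200–250 kDa above it. Divide double-tetramer dye by single-tetramer dye for each spacing. Expect a little over half with adjacent sites, falling to a quarter or less with your longest spacer. Include nonspecific DNA, which also labels the single tetramer, and a binding-defective mutant, whose ladder should stay dark.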